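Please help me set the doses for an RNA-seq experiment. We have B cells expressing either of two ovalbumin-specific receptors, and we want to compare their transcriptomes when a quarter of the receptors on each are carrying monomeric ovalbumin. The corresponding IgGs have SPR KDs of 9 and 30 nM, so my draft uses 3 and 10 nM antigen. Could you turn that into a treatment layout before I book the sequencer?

The layout depends on doses that you have yet to establish. Yours come from C/(C + KD), using constants for soluble IgG. As a membrane receptor, the nominally weaker antibody can hold more antigen, even at equal expression. You could then mistake unequal loading for a difference in how the cells respond.

First, stain both populations with an anti-immunoglobulin Fab, which avoids crosslinking, and select the same narrow expression range. Titrate monomeric ovalbumin from 0.1 nM to saturation, wash quickly on a fixed schedule, and detect it with a noncompeting antibody. Using a nonbinding receptor for background, calculate (signal − background)/(saturated signal − background).

Next, load labeled ovalbumin, add excess unlabeled protein, and fit signal = background + amplitude × exp(−koff × t). If the half-life, 0.693/koff, is comparable to your wash time, the titration understates loading in culture, so confirm it with fluorescent antigen without washing.

Finally, read each receptor's 25% dose from its own curve, and pair treated and untreated cells within every biological replicate. Evidence for these discrepancies is narrow, and this pilot will show whether your draft doses hold.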